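A plant microscopist who sees faint antibody staining naturally assumes that the target is scarce. Yet the salty buffer that suits one family of cell-wall antibodies can leave others labelling poorly, probably because salt loosens their grip on wall sugars.

Fungal geneticists have a similar surprise. When DNA is delivered into wall-free Ilyonectria cells, the customary supporting sugar, sorbitol, can nearly fail where mannitol works, for unknown reasons. In both cases, an abundant ingredient chosen for support helps decide the result.

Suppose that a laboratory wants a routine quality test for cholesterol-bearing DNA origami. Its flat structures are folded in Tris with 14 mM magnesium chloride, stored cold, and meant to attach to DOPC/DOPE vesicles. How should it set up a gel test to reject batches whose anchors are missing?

Keeping the folding buffer would carry along another plentiful helper, magnesium. Unlike the salt and sugar, it can flatter the result: it bridges DNA to these lipids, so defective batches could stick to vesicles and pass. Reports vary between laboratories, so check with anchor-free origami, with and without magnesium.

Simply adding sodium chloride is unreliable, since it disperses when the sample meets a magnesium-containing running buffer. Instead, wash the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, and confirm by microscopy that it stays folded. Make the vesicles in the same solution, and use an ice-cooled gel with no magnesium in either the agarose or the tank.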